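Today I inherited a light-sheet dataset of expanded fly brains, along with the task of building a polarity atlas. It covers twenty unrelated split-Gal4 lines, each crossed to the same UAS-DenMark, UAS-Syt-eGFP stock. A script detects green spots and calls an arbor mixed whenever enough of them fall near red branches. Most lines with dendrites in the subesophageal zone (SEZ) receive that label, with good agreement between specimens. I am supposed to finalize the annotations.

Accepting these calls could fill the atlas with dendrites wrongly credited with output. The shared reporter can give aberrant green staining in the SEZ, apparently without Gal4. Expansion and light-sheet imaging will resolve unwanted GFP as faithfully as real terminals, and neither split drivers nor agreement between specimens can exclude it.

What I need most is a cross of this stock to flies with no driver. I will stain, expand and image those progeny beside experimental brains, then run the same script with unchanged settings. The artifact has only qualitative support, so blank controls would settle the concern for our stock.

While the flies develop, I will compare the SEZ across lines and flag any recurring green pattern. Afterward, I will set regional thresholds from the variation among controls and keep only spots that clearly exceed them and follow membrane-mapped branches in single planes. Masking the whole SEZ would lose genuine terminals. Doubtful lines can be tested with tagged Bruchpilot-short and its own driverless control. For now, each entry gets its main polarity and a note that possible reporter background leaves SEZ output unresolved.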